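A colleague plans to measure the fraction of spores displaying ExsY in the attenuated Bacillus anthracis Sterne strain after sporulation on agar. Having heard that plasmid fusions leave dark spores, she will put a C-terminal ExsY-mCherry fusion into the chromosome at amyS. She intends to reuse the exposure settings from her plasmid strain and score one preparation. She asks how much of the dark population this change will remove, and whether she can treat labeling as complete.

She should expect roughly nine in ten spores or more to be labeled, which leaves up to about a tenth dark. That estimate applies to exactly her fusion and site. With a plasmid, the dark share is often substantial in bench experience, even when nearly all spores keep the resistance marker. There is no fixed plasmid baseline, so the size of her improvement depends on where she starts. The cause of dark spores is unknown, and integration does not promise to eliminate them.

Her choice of construct is right, and the work should proceed as follows.

1. She should confirm a single copy at amyS, with the native promoter and ribosome binding site. Exchanging those elements between related proteins can exchange their localization patterns.

2. She should set the exposure afresh. The integrated fusion will be dimmer, and settings chosen for a bright plasmid strain could make labeled spores look negative. Untagged spores imaged identically provide the threshold.

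3. She should mark a few hundred spores in brightfield and only then score their fluorescence. Resistance cannot replace this count, since it reports the marker in a viable spore while labeling depends on the mother cell.

4. She should report the labeled fraction p with standard error sqrt(p(1 − p)/n), where n is the number scored. If p were 0.90 among 400 spores, the error would be 0.015.

5. She should repeat the count on independent preparations, because that formula covers only sampling within a batch.

6. She should test function in an exsY deletion mutant beside an untagged exsY control. Correct localization does not prove that the fusion can replace the native protein.

The plan is approved with these additions. She should go ahead with integration and report the fraction she counts, without rounding it up to complete labeling or calling the remainder natural variation.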